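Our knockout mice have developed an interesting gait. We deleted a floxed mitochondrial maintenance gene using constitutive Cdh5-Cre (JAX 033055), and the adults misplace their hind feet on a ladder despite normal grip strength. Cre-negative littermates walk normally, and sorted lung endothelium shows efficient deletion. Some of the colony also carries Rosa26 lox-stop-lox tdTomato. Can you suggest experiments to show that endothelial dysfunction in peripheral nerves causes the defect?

First find out whether you also deleted the gene in the neurons that sense limb position. This Cre line reaches nearly all dorsal root and nodose ganglion neurons. Brief embryonic promoter activity is the likely explanation, and the deletion would persist after Cdh5 expression ended. Neither of your controls addresses that.

1. Section lumbar dorsal root ganglia from several untreated Cre-positive reporter adults. Stain for NeuN and CD31, and calculate the percentage of neurons with tdTomato. Vessels should be positive, and reporter-negative littermates will define background. Stellate ganglia are no substitute, because their sympathetic neurons are spared.
2. Test for loss of your gene's product in the sensory neurons themselves. The evidence for this pattern is limited to one Rosa26 allele, and yours may recombine less readily.
3. Most importantly, delete the same allele with Tie2-Cre (JAX 008863), which targets endothelium and blood lineages but spares dorsal root ganglion neurons. Confirm comparable endothelial deletion, then repeat the ladder test.

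If both crosses stumble, a vascular explanation gains support. If only the Cdh5-Cre mice do, neurons are implicated, though vessels could still play a part.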